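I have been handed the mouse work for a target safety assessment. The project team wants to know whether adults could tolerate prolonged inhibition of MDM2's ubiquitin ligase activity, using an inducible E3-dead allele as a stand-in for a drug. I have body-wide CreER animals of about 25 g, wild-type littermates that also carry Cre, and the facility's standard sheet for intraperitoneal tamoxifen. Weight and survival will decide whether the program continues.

What would a death mean here? These mice will be building up p53 just as I put tamoxifen and oil beside their intestines. That combination can cause severe gut injury while injected littermates stay healthy. I could end up rejecting a target because of my delivery method.

I will get subcutaneous dosing approved and keep the amounts at 3 mg on the first day and 2 mg on each of the next three. From a 20 mg/mL stock, that means 150 µL followed by 100 µL doses, at rotating sites on the back.

If they survive, I must show that they were induced. Recombination should be comparable by either route, but I will want allele-specific PCR and p53 staining early, and PCR again at termination.

This advice rests on few animals, so I will start small, with daily weights and histology on days 5 and 10. I also need plasma lipase, ALT and AST, because steady weight can hide pancreatic or liver damage. Early illness would send me to compare routes at matched dose and recombination before blaming the target.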